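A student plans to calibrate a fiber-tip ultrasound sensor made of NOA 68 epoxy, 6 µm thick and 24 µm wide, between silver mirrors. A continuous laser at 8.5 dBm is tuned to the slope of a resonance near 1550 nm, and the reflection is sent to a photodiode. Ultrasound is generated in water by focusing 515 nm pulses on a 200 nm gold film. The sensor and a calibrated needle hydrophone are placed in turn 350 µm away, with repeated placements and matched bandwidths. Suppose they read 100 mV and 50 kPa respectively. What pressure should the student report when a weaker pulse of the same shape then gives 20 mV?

The calibration gives 100 mV per 50 kPa, or 2 mV/kPa, and transfers to the weaker pulse if the response is linear and the operating point unchanged.

Readout heating deserves consideration, since 8.5 dBm is about 7 mW and partial absorption could warm the cavity by several to tens of kelvin. However, such a small structure in water settles within roughly milliseconds. At constant laser power, the shift is a steady offset, taken up when tuning to the slope and included in the calibration. Thermal feedback is also far too slow to follow ultrasound.

Pressure itself could cause compression if it moved the resonance through much of its width. With a modulus of a few gigapascals, 50 kPa shifts it by roughly 0.03 nm, well below the nanometre-scale width expected of a short silver cavity.

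The hydrophone could under-read by averaging over a curved wavefront. At 350 µm, however, an element tens of micrometres across sees path differences of only about 1–2 µm, which is minor even at 100 MHz. An element hundreds of micrometres across would need correction at such frequencies.

The student should report about 10 kPa, within the matched bandwidth and carrying the hydrophone's calibration uncertainty, with laser power and operating point kept the same.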